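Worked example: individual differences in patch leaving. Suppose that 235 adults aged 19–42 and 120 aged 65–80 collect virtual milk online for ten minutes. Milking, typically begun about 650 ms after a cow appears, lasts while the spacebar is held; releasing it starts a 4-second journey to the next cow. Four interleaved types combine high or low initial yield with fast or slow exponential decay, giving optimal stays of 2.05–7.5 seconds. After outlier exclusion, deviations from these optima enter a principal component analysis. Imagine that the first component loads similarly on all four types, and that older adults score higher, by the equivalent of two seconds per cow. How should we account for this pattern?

I first wonder what separates these groups besides their willingness to leave. A recorded stay includes the time needed to release the key, and that delay won't cancel if older adults are slower. It would also affect all four cow types equally, mimicking this component. But age differences in simple responses are roughly 50–200 ms, and release can be anticipated during a smooth decline. To explain two seconds, the extra lag would have to be about three times the entire 650 ms it takes to notice a cow and respond. I'd allow it about a tenth of the effect.

Is the benchmark equally fair to both groups? Slower starts effectively lengthen the journey, making longer stays optimal. Yet an extra 200 ms on roughly 4.65 seconds shifts the optimum by only around a tenth of a second, which is also far too little.

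I therefore read the component as a general tendency to stay or leave, shared across patch types, with older adults really choosing to stay longer. They behave as though they accept a lower yield before moving on, which means more overharvesting if younger adults already stay at or beyond the optimum. The loadings alone can't tell me whether this reflects a lower estimate of available reward, a greater subjective cost of switching or a different timing rule.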